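Dear student,

When membership depends on a trait that some true members barely show, a census shortchanges those members. Thetis cells, found in mouse lymph nodes, are normally recognised by a protein called RORγt. One subset makes so little that, in young mice, about half of it goes uncounted. The cells that remain all display the protein, so the definition appears to work beautifully.

Keep that in mind for your project.

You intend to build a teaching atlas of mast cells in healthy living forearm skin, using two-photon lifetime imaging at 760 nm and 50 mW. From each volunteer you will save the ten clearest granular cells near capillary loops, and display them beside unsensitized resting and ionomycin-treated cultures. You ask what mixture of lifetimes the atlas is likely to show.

"Clearest" will mostly mean brightest, which makes brightness your RORγt. The comparison warns that one group may be scarce in your pictures, but cannot say which. Your cultures would suggest that long-lifetime cells will be favoured, since resting cells are about 1.4 times brighter there.

Living skin does the opposite, and the reason is unknown. Short-lifetime cells give roughly 2.5 to 2.7 times as much light as long-lifetime ones. Expect them to be overrepresented, so that readers might mistake them for the typical dermal mast cell. In fact, long-lifetime cells make up around two thirds of those detected in healthy skin, and even that is probably low.

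The immunologist can switch markers, but you need this same light to measure lifetime. Set exposure and detection threshold on the dim, long-lifetime cells, allowing almost three times the exposure at the same power. Look for faint, round cells in gaps in the collagen image, verify their size and granularity, and draw your ten at random from all that qualify.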